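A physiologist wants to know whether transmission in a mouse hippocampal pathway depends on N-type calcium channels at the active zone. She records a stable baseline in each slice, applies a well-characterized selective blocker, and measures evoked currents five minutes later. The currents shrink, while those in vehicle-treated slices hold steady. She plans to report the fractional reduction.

A hasty attribution would overstate the channel's role if its partners had also been depleted. That can happen over days of RNAi, which is why chronic knockdowns need partner mRNA and protein measurements. Such depletion, however, requires expression to change and existing protein to turn over. Five minutes is too short, so both recordings reflect essentially the same protein supply, and their difference reflects channel block. She should calculate 1 − (blocked amplitude / baseline amplitude) for each slice, compare with vehicle, and report the blocker-sensitive fraction as planned.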